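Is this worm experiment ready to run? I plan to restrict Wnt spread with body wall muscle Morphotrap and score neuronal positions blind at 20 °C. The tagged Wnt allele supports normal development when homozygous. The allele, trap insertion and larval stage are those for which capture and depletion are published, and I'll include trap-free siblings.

People often fear that tagging cripples a ligand, but your normal homozygotes answer that.

Relying on a ready-made binder is risky when its reputation comes from a different target, because a matching tag can't promise capture. Muscle Morphotrap, for example, inexplicably collects no visible EGL-17::YPET, making that FGF's dispersal look unnecessary. That ligand calls for an EGL-15(5A) muscle sink, with capture and depletion verified because only about half the target cells are displaced.

You aren't changing targets, though. Your ligand, allele, tissue and stage are the ones in which this trap is already known to work, so the missing evidence in the FGF case is present in yours. Keep Morphotrap, set up the cross, and score the neurons against their sibling controls as planned.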